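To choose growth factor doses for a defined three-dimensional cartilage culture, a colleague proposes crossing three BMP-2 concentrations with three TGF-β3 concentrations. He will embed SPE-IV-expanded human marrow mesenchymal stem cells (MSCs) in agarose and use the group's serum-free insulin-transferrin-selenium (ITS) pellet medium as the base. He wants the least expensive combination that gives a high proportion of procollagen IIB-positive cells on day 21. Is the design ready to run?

Most people would begin as he does, keeping the pellet base and varying the growth factors. However, the medium that differentiates these MSCs as pellets lets them die in agarose, so he risks ranking doses on dying cultures. Checking the base with chondrocytes may miss this, as they appear to survive in the gel.

He should put 5% SPE-IV into every condition from embedding onward. The culture stays serum-free, retains good viability at day 10 and can still differentiate.

The common base becomes high-glucose DMEM with 5% SPE-IV, 1% ITS, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate, 1 mM sodium pyruvate and 1% penicillin/streptomycin. His grid should include 50 ng/mL BMP-2 with 10 ng/mL TGF-β3 as the combination known to work.

Each 100 µL disk should contain first-passage cells at 9 million/mL in 2% low-melting agarose, with three daily medium changes followed by changes every two to four days. He should inspect live/dead staining in intact gels on day 10, then select doses from the viable conditions using procollagen IIB in live cells on day 21.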